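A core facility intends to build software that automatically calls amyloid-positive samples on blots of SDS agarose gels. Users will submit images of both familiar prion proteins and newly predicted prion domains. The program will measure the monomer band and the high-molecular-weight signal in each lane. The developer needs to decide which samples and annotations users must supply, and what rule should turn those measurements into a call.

Most developers would first code a positive as a smear in an unheated lane that vanishes on boiling. To see where this fails, consider that a polymer produces a smear only if it survives the treatment and enters the gel. Let U and B denote smears above background in the unheated and boiled lanes.

Saccharomyces cerevisiae Sup35 polymers enter unheated and dissolve on boiling, giving U alone. Ogataea methanolica Sup35NM-YFP polymers, made in S. cerevisiae, partly survive boiling and give both U and B. The corresponding N-domain polymers also partly survive but give B alone, probably because they are too large to enter until heated.

All three proteins form amyloid, yet "U AND NOT B" accepts only the first. U alone misses the third, and B alone misses the first. A rule that covers all three is:

**Polymer evidence = U OR B.**

The exceptions are tagged constructs of one ortholog, and new submissions might or might not resemble them, so the program should presume no pattern for a new domain. One defensible implementation follows.

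1. Require paired aliquots. Users can clear lysate at 1,600 g for 10 minutes and adjust it to 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol. One aliquot spends 7 minutes at room temperature and the other 7 minutes boiling, before separation on 1.8% agarose with 0.1% SDS.
2. Require a known heat-sensitive amyloid on that gel, and flag the run if it fails to collapse.
3. Evaluate U OR B. Return a negative only when both lanes are present and neither smears.
4. Since a smear does not prove structure, report supported amyloid only when cellular assemblies also bind thioflavin T (30 μM, 20 minutes) and resist 10% 1,6-hexanediol (10 minutes, permeabilized). Resistance alone also occurs in condensates lacking detectable filaments.
5. Retain conventional scoring for constructs already known to enter unheated and dissolve on boiling.

For all other submissions, the facility should ship the paired-lane rule as the default.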